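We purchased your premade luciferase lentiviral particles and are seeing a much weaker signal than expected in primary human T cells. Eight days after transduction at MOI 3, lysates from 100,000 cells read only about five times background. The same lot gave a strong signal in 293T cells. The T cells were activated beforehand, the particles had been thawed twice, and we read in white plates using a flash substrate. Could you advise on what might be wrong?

The likeliest cause is low transduction. Titers measured on cell lines overstate infectivity in T cells, and repeated thawing lowers it further. Please try a fresh aliquot at MOI 5, 10 and 20, 24 to 48 hours after CD3/CD28 activation, with RetroNectin or LentiBOOST and spinoculation (800 to 1,000 g, 60 to 90 minutes, 32°C).

Also check the promoter on your datasheet. CMV is often weak in T cells, especially as they return to rest, so EF1α or MSCV is preferable.

Vector copy qPCR on your existing cells will distinguish these. Below about 0.1 copies per cell indicates poor transduction, while around one points to expression or detection.

Flash signals fade quickly, so use an injector or a glow substrate, with 293T lysate as a positive control.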